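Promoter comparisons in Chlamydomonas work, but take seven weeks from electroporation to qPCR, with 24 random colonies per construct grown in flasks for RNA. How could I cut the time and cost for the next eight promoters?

Pool the transformants instead of growing them individually, provided enough of them express. A few hundred colonies scraped together average out insertion effects better than 24 picked clones. Eight promoters plus a reference, with three independent transformations each, means 27 RNA preps instead of 216, and should take about three weeks.

- Electroporate all constructs side by side, using the same backbone, linearisation and DNA amount. Recover overnight and select for 7 to 10 days.
- Wash at least 200 to 300 colonies from each transformation into TAP, keeping numbers roughly comparable. Keep the three pools separate, because they are your biological replicates.
- Grow 5 to 10 mL per pool in tubes or small flasks for two or three days, diluting once to match densities. Longer growth lets fast growers take over.
- Harvest at about 2 to 3 million cells per mL, all at the same time of day, and freeze a spare pellet.
- Extract with a TRIzol-type reagent, treat with DNase, and use one reporter primer pair throughout, with CBLP and a second stable reference gene.

Include no-RT controls for every pool. Silent transformants contribute DNA but little transcript, so carryover can make weak promoters look alike. You want those controls at least five cycles later than the samples.

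Pools with few expressers can sink into background and hide real differences. This isn't a problem in every lab, so check your old clone data first. If roughly a third or fewer expressed, screen about 160 colonies per construct for reporter activity in microplates and pool the top five for RNA. Report that as a comparison of top expressers, alongside the fraction positive.

Put your best and worst promoters from the previous round into the first batch. If the pools reproduce that difference, you have validated the shortcut and linked the two datasets.

If your reporter is a luciferase or fluorescent protein, you can save more by ranking the pools in a plate reader and extracting RNA only from the finalists. That works best when the constructs share a 5' UTR, so that translation is comparable.

Pooling does hide the spread between clones. To get the fraction that express, you can also run fluorescent pools through a cytometer. If you need a top production strain, screen 96 colonies in a microplate for just the best two promoters.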